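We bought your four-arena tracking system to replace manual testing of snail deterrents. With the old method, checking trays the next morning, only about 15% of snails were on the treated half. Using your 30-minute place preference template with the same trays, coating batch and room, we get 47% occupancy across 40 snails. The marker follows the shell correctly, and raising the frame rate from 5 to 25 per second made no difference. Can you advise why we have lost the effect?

The most likely cause is that the 30-minute template is too short for snails. Your manual test measured where they settled after a whole night, whereas the first half hour mostly captures recovery from handling and early exploration. Since the marker follows correctly, frame rate won't help.

Check these in order:

1. The snails may not have had time to choose. Look at distance moved and midline crossings in your existing tracks. If most barely moved, 47% mainly reflects where they started. Record from dusk until your usual checking time, at about one frame every five seconds.
2. Recording conditions may be suppressing activity. Daytime testing, bright light or dry trays can keep snails withdrawn. Use infrared illumination, and match the moisture and lids of your manual method.
3. The zones may not match the coating. If snails move freely and some arenas show apparent attraction, check for rotated trays and relabel those zones.

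To confirm, run four trays overnight and count them by hand in the morning. The final tracked positions should match your count, and any mismatch points to the zones. Then build up your numbers, plot occupancy by hour, and fix a scoring window for future trials based on when it levels off.

If both methods stay near 50% overnight, recoat the trays, as the deterrent may have aged or worn away.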